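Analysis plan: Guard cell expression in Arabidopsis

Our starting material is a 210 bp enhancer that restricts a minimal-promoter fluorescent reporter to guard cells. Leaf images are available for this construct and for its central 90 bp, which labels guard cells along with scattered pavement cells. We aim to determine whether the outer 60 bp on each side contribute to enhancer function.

The primary comparison will be between removing each outer segment and replacing it at constant length. We will alter the left, right and both segments by each method, using the shortest guard-cell-specific fragment as the reference.

Activity of the central piece cannot settle the question. Its pavement cell signal suggests that trimming changed its regulation, and the same piece could be silent between substituted ends, where spacing and junctions differ.

We will score frequency and intensity separately in guard cells, pavement cells and mesophyll. A construct will count as silent only if several independent, marker-positive lines lack signal while the reference expresses.

An outer segment will be called dispensable in this reporter only if both alterations preserve strength and specificity. If they disagree, we will report both, then test a second replacement sequence and intermediate native truncations. Silencing by separate left and right replacements would argue against an accidentally introduced repressor site.

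How often these tests disagree is unknown. Our conclusions will cover the constructs tested and will not extend to the native locus.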